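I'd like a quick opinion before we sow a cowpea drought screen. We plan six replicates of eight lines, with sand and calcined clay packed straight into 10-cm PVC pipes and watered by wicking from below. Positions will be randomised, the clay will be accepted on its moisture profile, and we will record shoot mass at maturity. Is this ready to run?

Not quite. Your roots will spend months against two materials, and neither has been judged by how plants grow in it. Apparatus can do its physical job perfectly while holding back the organism inside, and randomising cannot remove a handicap that every unit carries.

In wick-watered sand and clay, soybean comes up stunted and shallow-rooted when the PVC is bare. The cause is unknown, so for cowpea this is only a suspicion. If it does apply, your controls will be too small, and the ranking may partly reflect tolerance of the pipes. The moisture profile also leaves a gap, because a clay that wicks well can still bring leaf necrosis and early death.

Put a polyethylene sleeve in every pipe, borders included, although you only want shoots. Leave the bottom open so that wicking continues. Before committing the eight lines, grow some cowpea to maturity in lined pipes with the exact clay you will use, and change product if they spot or die. If you hope to drop the sleeves, add replicated bare pipes to that pilot, and first confirm that shoot mass and rooting depth match.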